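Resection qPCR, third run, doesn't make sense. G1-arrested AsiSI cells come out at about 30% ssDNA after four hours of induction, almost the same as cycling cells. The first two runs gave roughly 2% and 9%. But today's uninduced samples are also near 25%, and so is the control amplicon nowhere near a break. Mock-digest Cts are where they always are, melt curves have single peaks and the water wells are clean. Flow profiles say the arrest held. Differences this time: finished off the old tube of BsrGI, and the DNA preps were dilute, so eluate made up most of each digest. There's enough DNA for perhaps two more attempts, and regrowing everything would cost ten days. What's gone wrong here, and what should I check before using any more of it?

The BsrGI digest almost certainly didn't finish. Uncut duplex amplifies just like ssDNA, which explains the signal in uninduced samples and far from any break. I'd suspect inhibition by salt or ethanol in all that eluate first, and tired enzyme second. Normal mock Cts don't exclude inhibitors, since these get diluted in the qPCR.

Test this on expendable genomic DNA, ideally some that has digested well before. Digest it with fresh BsrGI in two tubes, one made up with water and one with the same proportion of eluate as last time, using a blank prep from the same kit reagents. Include mocks and run the control amplicon. You want a shift of at least six or seven cycles, whereas 25% ssDNA corresponds to about three.

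If only the eluate tube fails, it's carryover. If both cut, the old enzyme is likelier, and if neither does, replace the buffer and check the incubation temperature.

For the real samples, keep eluate to a quarter of the reaction or less, and digest overnight at 37°C with about 20 units of fresh enzyme. If they're too dilute for that, ethanol precipitate with glycogen, wash with 70% ethanol, air-dry and resuspend in a little 10 mM Tris. Avoid heating to redissolve, which can create ssDNA.

Try one uninduced aliquot before committing the rest. Leftover digests and their mocks can also be cleaned up and rerun, redigesting only the former. Don't rescue today's numbers by subtracting background.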